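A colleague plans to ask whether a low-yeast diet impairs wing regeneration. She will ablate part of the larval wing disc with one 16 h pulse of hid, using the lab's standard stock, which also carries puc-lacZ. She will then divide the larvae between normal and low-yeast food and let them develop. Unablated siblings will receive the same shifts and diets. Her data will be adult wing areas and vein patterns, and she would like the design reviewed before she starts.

Most people would begin with a single overnight ablation, and for this question that is a sound choice. It removes more tissue than a short pulse and gives both diet groups the same injury to repair.

A single schedule becomes misleading when the aim is to identify the cells that activate JNK. In wing discs allowed 6 h to recover, puc-lacZ marks both dying and surviving cells after 6 h of hid, but mainly survivors after 16 h. Anyone wanting to say that dying cells do not respond would first have to compare the long pulse with a short one followed by recovery.

Her stock contains that reporter, but her measurements are the size and pattern of adult wings. None of her conclusions rests on which larval cells would have stained, so a second pulse length or a series of early dissections would add work she does not need.

She should go ahead with the 16 h pulse, compare ablated flies with unablated siblings on each food, and test whether the deficit differs between diets.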